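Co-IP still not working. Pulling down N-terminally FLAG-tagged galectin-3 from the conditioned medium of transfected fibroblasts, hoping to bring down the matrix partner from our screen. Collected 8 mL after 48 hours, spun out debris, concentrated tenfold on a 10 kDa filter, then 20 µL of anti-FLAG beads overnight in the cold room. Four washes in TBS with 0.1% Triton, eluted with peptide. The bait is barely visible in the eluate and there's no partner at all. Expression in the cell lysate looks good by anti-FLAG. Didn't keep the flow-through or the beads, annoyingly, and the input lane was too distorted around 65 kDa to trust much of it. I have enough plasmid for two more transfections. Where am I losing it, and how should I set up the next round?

Most likely, little tagged bait reaches the medium. Galectin-3 is secreted inefficiently by an unconventional route, and much of what gets out sticks to cell surface and matrix glycans. Two other losses are plausible:

- Metalloproteinases cleave its N-terminal region, separating FLAG from the lectin domain. An antibody against the C-terminus would show a fragment around 22 kDa.
- Capture or elution may be poor. The 65 kDa distortion is probably serum albumin, and the accompanying glycoproteins can compete with your partner.

Use one transfection to locate the loss. At 24 hours, wash well and switch to serum-free medium for another 24, treating one dish with 10 µM GM6001. Collect with EDTA-free protease inhibitors and skip the concentrator. Rinse a spare dish with 50 mM lactose to release surface-bound bait. Blot lysate, rinse, TCA-precipitated medium, flow-through, eluate and boiled beads for FLAG, galectin-3 and the partner, including untransfected controls.

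Let that guide the second transfection. If bait stays on the beads, elute in sample buffer. If it is mostly on the cells, crosslink with 1 mM DTSSP in PBS, quench with Tris and lyse for the IP. Keep lactose out of the IP, except as a test of glycan dependence.

If secretion is simply too low, load beads with bait from lysate, wash and incubate them with serum-free conditioned medium.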